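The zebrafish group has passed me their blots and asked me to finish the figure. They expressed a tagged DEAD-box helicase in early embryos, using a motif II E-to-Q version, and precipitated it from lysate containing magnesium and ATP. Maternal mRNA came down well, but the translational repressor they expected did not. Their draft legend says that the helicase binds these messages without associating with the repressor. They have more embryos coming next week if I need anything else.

That legend could mistake a defect of the mutant for a property of the normal protein. Holding RNA does not prove that a helicase holds its partners, and E-to-Q can stabilize one enzyme's complex while loosening another's. The added ATP is a second unknown, because it could be either supporting or disrupting this contact.

I need embryos expressing the full-length wild type, plus uninjected siblings. One portion goes into lysis buffer with 1 mM EDTA and neither magnesium nor ATP, in the hope that blocking hydrolysis preserves complexes already made in the embryo. Another gets 5 mM magnesium acetate in place of EDTA. The last gets magnesium and AMP-PNP, in case the repressor prefers a nucleotide-bound helicase. Each spends an hour on beads at 4°C and has three washes in its own buffer.

Then I'll calculate repressor signal per unit of precipitated helicase and look for enrichment above the sibling background. I can't assume chelation helps in fish, as the little evidence for it comes from insect cells. I'll run their mutant alongside, but it remains our bait only if it recovers the repressor better. The legend can wait.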